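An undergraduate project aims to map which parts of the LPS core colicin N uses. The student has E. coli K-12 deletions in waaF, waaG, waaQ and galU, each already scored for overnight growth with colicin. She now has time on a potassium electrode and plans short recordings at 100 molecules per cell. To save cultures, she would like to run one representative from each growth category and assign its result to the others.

That shortcut would group ΔwaaG with ΔgalU as partly sensitive, although they lie at opposite extremes in efflux. We can derive a better procedure from how the signal arises.

Early efflux requires colicin to find a receptor, which requires both a precursor and a transferase to attach the sugar. Losing WaaG blocks glucose attachment, and losing WaaF truncates the core earlier. Losing GalU may only reduce supply. Among a million LPS molecules, a small remainder could accommodate 100 colicins, though that remainder needs measuring.

Growth reflects hours of damage and recovery, so it need not follow the initial rate. Thus ΔwaaQ can look fully sensitive despite slower efflux, while ΔwaaG can give a flat trace yet stall in culture. The disagreement is not fully explained.

Each strain therefore needs its own recordings. Zero them at addition and calculate R = (mutant treated slope − mutant untreated slope)/(parent treated slope − parent untreated slope), using initial slopes from at least three independent runs. Use ΔwaaF as the negative control once its R proves indistinguishable from zero. Interpret a responding ΔgalU only alongside ΔwaaG and an LPS analysis.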